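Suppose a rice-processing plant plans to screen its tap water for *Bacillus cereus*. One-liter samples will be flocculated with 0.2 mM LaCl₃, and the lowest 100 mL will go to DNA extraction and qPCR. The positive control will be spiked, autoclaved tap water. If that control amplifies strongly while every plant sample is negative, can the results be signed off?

**Possible fault:** The control may work while the samples are not being concentrated. Lanthanum can collect most cells from autoclaved tap water but only about a tenth from non-autoclaved water, which is no enrichment when a tenth of the volume is kept.

**Check:** Spike four non-autoclaved liters of plant water with about 10⁶ CFU of *B. cereus* each. Add 20 mM sodium bicarbonate to two, then 0.2 mM LaCl₃ to all. Mix for 20 minutes and settle for an hour. Separate the top 900 mL, homogenize the remainder, and quantify both by qPCR. Multiply concentrations by volumes and divide the floc amount by the total.

**What to expect:** Bicarbonate typically puts about 80% or more of this spike in the floc phase. Your supply could behave differently, and the gain is unconfirmed for naturally occurring cells.

**Action:** Keep lanthanum alone if it exceeds 60%. If bicarbonate clearly raises a share near 10%, adopt it and resample before signing off. If neither supports your required detection limit, switch concentration methods.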